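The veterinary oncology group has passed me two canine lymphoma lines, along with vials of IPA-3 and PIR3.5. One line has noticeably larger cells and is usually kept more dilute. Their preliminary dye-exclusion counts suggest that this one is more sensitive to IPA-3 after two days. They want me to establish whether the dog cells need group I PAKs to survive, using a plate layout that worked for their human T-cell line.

My first job is to find out whether PIR3.5 is a usable control in each dog line. Success in their human cells does not transfer. Although inactive against PAK, it can kill most of an HL-60 culture at a dose where IPA-3 kills a minority. That behavior is unexplained and thinly documented, and I cannot predict it in another species.

I will therefore seed both lines at the same density and give them vehicle, IPA-3 or PIR3.5 for 48 hours, using 5, 10 and 20 μM of each compound. If the isomer resembles vehicle, shared redox toxicity becomes less likely, though specificity remains unproven. If it causes substantial death, I will record that without subtracting it or declaring IPA-3 off-target. Other controls will have to answer the question.

The apparent difference in sensitivity also needs checking, since dilute cultures can load more IPA-3 into each cell and lines differ in accumulation. One hour after dosing, I will measure the drug's own fluorescence in unstained cells by flow cytometry (405 nm excitation, 450 nm emission). I will measure diameters too, then calculate (treated mean − untreated mean) / diameter³ so that size does not masquerade as concentration. Violet viability dyes would interfere, so the death assay gets propidium iodide.

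For inhibition, I need antibodies that recognize the canine proteins. I will lyse at two hours, ahead of the fall in total PAK that accompanies death, and probe the sites corresponding to PAK2 Ser141 and cofilin Ser3, plus both totals. I will skip stathmin Ser16, a poor reporter in leukemic lines. Phosphorylation should fall over the doses that kill. Half-maximal effects from 5 to over 20 μM are only a starting guess for dog cells.

Even matching curves are circumstantial. I will claim PAK dependence only if an unrelated inhibitor or genetic depletion suppresses activity comparably and also kills. Knockdown must be scored by remaining phospho-PAK, because cells can lose most total PAK2 and keep most of the active form.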